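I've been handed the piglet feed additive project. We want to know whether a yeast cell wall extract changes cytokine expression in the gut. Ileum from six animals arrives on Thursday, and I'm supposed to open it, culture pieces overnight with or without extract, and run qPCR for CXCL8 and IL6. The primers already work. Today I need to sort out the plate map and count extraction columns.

Where will the cells be by Friday morning? Cultured ileum can drop its villi, so some of the cells I care about may be loose in the well. If I just pick out the tissue, I could discard the whole detectable response. I wouldn't notice, either, since the wall would give plenty of RNA and normal reference Cqs.

That means two columns per well. I'll chill the plate, rinse each piece in cold PBS, and gather the medium and all rinses with a wide-bore tip. Five minutes at 500 × g and 4 °C is my first guess for pelleting. I'll lyse the pellet at once and homogenize the wall separately, because recombining them would dilute any induction.

My plate map also needs a Peyer's patch label. Villi from patch-bearing tissue may respond more strongly, so each treated piece gets a control of the same type from the same piglet. I'll work out 2^−ΔΔCq for each fraction and type.

I'm extrapolating from sparse mouse evidence. I'd better inspect a spare pellet for villi and compare pellet RNA yield and integrity between conditions.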